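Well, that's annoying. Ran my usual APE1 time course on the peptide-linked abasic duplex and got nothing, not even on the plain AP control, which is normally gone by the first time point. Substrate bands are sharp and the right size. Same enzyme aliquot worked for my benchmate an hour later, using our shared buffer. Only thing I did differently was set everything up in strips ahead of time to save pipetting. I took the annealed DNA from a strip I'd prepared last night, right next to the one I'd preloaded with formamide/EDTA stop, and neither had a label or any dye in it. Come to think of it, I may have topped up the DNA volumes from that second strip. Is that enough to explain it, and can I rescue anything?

Yes, that would explain it. EDTA ties up the magnesium APE1 needs, and formamide destabilizes both the duplex and the enzyme, leaving sharp, uncut bands. With your benchmate's result clearing the enzyme and buffer, it's much the likeliest cause. The amount matters, though. One microliter of stop containing 20 mM EDTA gives 2 mM in a 10 µL reaction, enough to swamp 1 mM magnesium but not 10 mM. If the numbers fall well short, consider a bigger mix-up between the strips, or enzyme that died while sitting diluted.

To confirm, run three 10 minute reactions with freshly diluted APE1, using fresh AP duplex, the suspect AP duplex, and a mixture of the two. If only the fresh one cuts, the strip contains an inhibitor. If the mixture cuts partway and the suspect DNA alone doesn't, reanneal it. If all three cut, suspect the earlier enzyme dilution or a missed addition.

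The leftover DNA is probably recoverable, although I'd use fresh stock if you have plenty. Pass it through a G-25 spin column equilibrated in annealing buffer, twice if the top-up was large. Ethanol precipitation with glycogen also works if the peptide linkage is stable. Simply adding magnesium leaves the formamide behind, so I wouldn't trust those rates.

Reanneal gently, from about 37 °C down to room temperature, because heat can break natural AP sites and reverse an unreduced Schiff base linkage. Then check the duplex on a native gel, confirm on a denaturing gel that the peptide is still attached, and remeasure the concentration. Make sure the plain AP control, cleaned up the same way, cuts normally before you spend the conjugate.

The quenched time points aren't worth saving, and the run tells you nothing about whether the peptide blocks APE1. If the rerun cuts only the control, try about 20 nM APE1 for 40 minutes at pH 6.8 with 0.1 mM MgCl2 and EDTA-free DNA before calling the conjugate resistant. High magnesium suppresses incision at short peptide thiazolidines, though other linkages may differ.

Setting up strips ahead is still fine, but put a little bromophenol blue in the stop so you can't mistake it for DNA. If your linkage is a thiazolidine, anneal it at 4 °C for ten minutes just before use, since it reverts to an AP site faster in a duplex.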